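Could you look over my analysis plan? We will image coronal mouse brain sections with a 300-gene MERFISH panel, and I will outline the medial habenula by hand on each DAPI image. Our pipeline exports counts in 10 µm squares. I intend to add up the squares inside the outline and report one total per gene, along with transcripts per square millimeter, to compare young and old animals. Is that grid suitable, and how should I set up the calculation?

Your 10 µm grid is suitable. Bin width becomes a concern when the squares enter independent component analysis as separate observations. In mouse brain with a few hundred genes, cell-sized squares can then produce many components with just one contributing gene, which is a reason to start that analysis at 40 µm.

You are adding the squares into one total per gene. A transcript inside the region counts once however finely the interior is divided. Width matters only along the edge, where smaller squares follow your drawing better. That helps with a small nucleus lying between the ventricle and the lateral habenula.

Here is how I would proceed.

1. Choose sections at matching anterior-posterior levels, and draw each outline using the same landmarks, without knowing the animal's age.
2. Put the outline and grid in the same micrometer coordinates, and overlay them to confirm alignment.
3. Select every square whose center lies inside the outline. Exclude tears and folds by a rule fixed in advance.
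4. Keep sparse and empty squares within intact tissue, since they are part of the region's area.
5. Sum the raw counts for each gene over the selected squares.
6. Multiply the number of selected squares by 0.0001 mm² to obtain the area, and divide each gene's total by that area.
7. If an animal contributes several sections, divide its combined counts by its combined area. Compare ages with the animal as the replicate, and balance the two groups across imaging runs.

Save the outlines and areas with the counts, so that you can tell a larger nucleus from a higher transcript density. Keep the 10 µm export and sum it as you planned.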